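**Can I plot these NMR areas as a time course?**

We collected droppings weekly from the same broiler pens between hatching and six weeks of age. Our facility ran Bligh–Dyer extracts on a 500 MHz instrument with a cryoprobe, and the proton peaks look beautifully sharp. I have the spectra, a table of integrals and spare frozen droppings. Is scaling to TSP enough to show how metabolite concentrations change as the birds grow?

Check what lies beneath the peaks first. These extracts can retain broad signal at 1–5 ppm, probably from macromolecules, however sharp the lines are. It adds its mean height times the window width to every integral. If it changes with age, it can create a false trend that TSP scaling preserves.

1. Display all weeks together at identical scale and enlarge 1–5 ppm. Test whether the floor between peaks shifts with age. If it is flat and consistent, use your table.
2. Otherwise, make fecal water from the spare material. Wash 3 kDa filters ten times to clear glycerol, then spin the samples for 30 minutes at 14,000 × g and 4 °C. Ideally, rerun everything this way. Failing that, run matched aliquots from each week as references and continue below.
3. Choose a search width W and convert it to points with n = W/(Hz per point).
4. For each phased spectrum y, compute z(i) = y(i) − min[y(i−n), …, y(i+n)]. Check that the first sixteenth of z contains no signals, and subtract its mean from every point.
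5. Try several widths, starting at 175 Hz, and use the one that best matches your filtered baselines for all weeks. This tuning matters most, because 175 Hz suits rat samples at 700 MHz better than chicken samples. Too small a width cuts into peaks, and too large a width leaves background.
6. Mask the now wider water region and integrate again. Confirm that the baselines coincide, and compare old and new areas to estimate the bias.
7. Accept trends that hold at nearby widths and in the filtered aliquots.

Do not mix preparations on one curve, since Bligh–Dyer tends to give lower concentrations and subtraction cannot restore losses. CPMG is no shortcut either, as it attenuates metabolites unequally. The correction improves baseline consistency, but its accuracy is unproven, so check key compounds by standard addition.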